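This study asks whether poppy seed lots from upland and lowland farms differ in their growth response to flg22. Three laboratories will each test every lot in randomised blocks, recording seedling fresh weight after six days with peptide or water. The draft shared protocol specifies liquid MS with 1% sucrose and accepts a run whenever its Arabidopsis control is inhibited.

The primary analysis will use sucrose-free treatment medium, because 1% sucrose can make responsive poppies appear insensitive at every site. Arabidopsis remains responsive in sugar, so it will certify peptide activity only.

Since the evidence is sparse, each laboratory will first test mock and flg22 at both 0% and 1% sucrose, with MS strength and replacement fixed, to confirm healthy controls and reproducible inhibition. We will calculate 100 × (1 − mean treated weight / mean mock weight) per lot, medium and run. Differences that vanish without sucrose will be labelled medium-dependent.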